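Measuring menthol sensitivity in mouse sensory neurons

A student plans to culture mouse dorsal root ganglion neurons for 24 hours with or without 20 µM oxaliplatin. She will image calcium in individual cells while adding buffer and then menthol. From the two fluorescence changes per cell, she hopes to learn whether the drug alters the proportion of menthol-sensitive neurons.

Most people would first try the buffer mean plus three standard deviations. However, this exposure makes some cells in one human iPSC-derived nociceptor line respond to buffer, raising that cutoff and excluding any agonist responses below it. Mouse cultures need checking for the same behavior.

Capping is a reasonable remedy, with an unproven gain in true responders. Choose a ceiling in advance, between untreated buffer noise and clear menthol responses. If traces show real buffer transients, use the lower of the ceiling and each well's cutoff, report buffer responders separately, and compare groups both with and without them.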